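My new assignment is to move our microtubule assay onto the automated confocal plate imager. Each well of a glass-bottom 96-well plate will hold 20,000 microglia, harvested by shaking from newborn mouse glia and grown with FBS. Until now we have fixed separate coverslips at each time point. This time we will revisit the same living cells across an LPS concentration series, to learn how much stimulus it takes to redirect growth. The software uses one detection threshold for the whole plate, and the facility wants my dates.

One threshold calls for similar brightness from cell to cell. I might have budgeted a week with a specialty capsid, but that would import a reputation these cultures do not deserve. Off-the-shelf AAV-DJ gives them low, homogeneous expression in a day or two, so I need neither that capsid nor mRNA.

I will request Thursday and transduce on Tuesday, staying within four days of seeding. The wells get collagen IV, then cells in DMEM with 10% FBS and 10 ng/mL CSF-1. My vector will be single-stranded AAV-DJ, with an eGFP plus-tip peptide under CBh. At an MOI of 5 × 10^4, a well needs 10^9 genomes, or 2 µL of a 5 × 10^11 per mL stock. I will adjust acquisition settings instead of adding virus for brightness.

Reports from other labs are inconsistent, so a test plate comes first. I will bracket the dose threefold each way, score positive cells, and take the lowest that tracks over five minutes. I expect no inflammatory marker induction, but will compare Il1b, Nos2 and Ptgs2 in untreated, vector-only and LPS wells.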